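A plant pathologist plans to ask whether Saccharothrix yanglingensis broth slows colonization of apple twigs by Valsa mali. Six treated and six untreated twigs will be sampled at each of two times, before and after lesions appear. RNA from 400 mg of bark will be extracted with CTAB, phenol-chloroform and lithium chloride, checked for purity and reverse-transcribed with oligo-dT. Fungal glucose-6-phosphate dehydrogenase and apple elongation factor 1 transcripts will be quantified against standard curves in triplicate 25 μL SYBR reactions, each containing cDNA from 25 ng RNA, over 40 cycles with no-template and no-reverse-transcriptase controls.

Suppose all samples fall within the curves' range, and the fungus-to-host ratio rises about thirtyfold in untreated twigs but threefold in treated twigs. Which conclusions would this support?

Standard-curve qPCR was established on clean templates and assumes that samples amplify as efficiently as standards. Infected bark contains polyphenols, polysaccharides and abundant host RNA, but CTAB and lithium chloride extraction suits such tissue. Excess apple cDNA could conceivably hinder the fungal reaction, yet cDNA from 25 ng RNA is a modest load, and non-target molecules barely compete for specific primers. Erasing the tenfold difference would require a treatment-specific bias of roughly 3.3 cycles, which is implausible with similar host backgrounds and all samples in range.

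Using transcripts as a biomass measure also assumes fairly steady expression per cell. The broth might alter fungal glucose-6-phosphate dehydrogenase expression, and necrosis might deplete apple RNA. These could shift the magnitude, but tenfold housekeeping repression is unlikely, and greater host loss in untreated twigs would itself reflect more disease.

The result supports the conclusion that the broth slowed colonization by Valsa mali under these conditions, with roughly a tenfold smaller rise in active fungus relative to host. The threefold rise suggests that growth continued at a reduced rate. It does not distinguish direct antifungal action from induced host resistance, or establish lasting orchard protection.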